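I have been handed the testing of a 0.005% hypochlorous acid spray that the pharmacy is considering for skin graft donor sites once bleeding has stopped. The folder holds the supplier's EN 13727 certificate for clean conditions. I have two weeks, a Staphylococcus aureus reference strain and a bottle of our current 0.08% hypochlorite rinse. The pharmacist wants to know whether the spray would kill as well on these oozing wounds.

What will use up the chlorine? These wounds release acute exudate, whose protein breakdown products probably react more readily than the certificate's trace of albumin. A spray this dilute could pass that test and do nothing in exudate. The dirty load won't settle it either, because erythrocytes could suppress even our current rinse unrealistically.

So I need peptides, little albumin and no red cells. I'll suspend the inoculum in sterile broth made from casein peptone (15 g/L), soy peptone (5 g/L) and sodium chloride (5 g/L), adjusted to pH 7.2. Then 0.5 mL sits with 0.5 mL of 3 g/L bovine albumin for two minutes before I add 4 mL of product. That works out to 2 g/L peptone and 0.3 g/L albumin.

I'll neutralize at 1, 5 and 15 minutes in case killing is merely slowed, and run clean and dirty tubes to show load sensitivity. This substitute is only lightly validated, so I'll ask for pooled acute exudate as a check. My report can't cover undiluted exudate or biofilm.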